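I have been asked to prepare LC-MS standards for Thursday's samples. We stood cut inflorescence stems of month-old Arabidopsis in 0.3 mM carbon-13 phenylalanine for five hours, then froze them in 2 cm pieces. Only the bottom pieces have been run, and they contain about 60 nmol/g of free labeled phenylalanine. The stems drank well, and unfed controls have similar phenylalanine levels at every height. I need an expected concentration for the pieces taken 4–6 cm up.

Center the standards near 3 nmol/g, one-twentieth of the basal value, and span roughly 0.2–100. I expect twenty- to thirtyfold less free label above the first 2 cm, probably because the lignifying base captures and consumes it first. Good drinking and uniform native pools don't show that label travels far. If I subtracted guessed consumption from uptake, I could land a hundredfold too high, partly because feeding itself appears to speed lignification. The ratio has little testing across conditions, so I'll run one upper extract before fixing the range.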